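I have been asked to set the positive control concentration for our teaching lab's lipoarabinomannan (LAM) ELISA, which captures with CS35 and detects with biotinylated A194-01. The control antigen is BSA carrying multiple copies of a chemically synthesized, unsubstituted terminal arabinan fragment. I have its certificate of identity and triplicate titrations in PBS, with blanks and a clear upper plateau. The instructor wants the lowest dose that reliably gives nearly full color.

The ordinary route is to fit the titration as it stands and pick a dose near the plateau, and its weakness is that it can overstate the antigen needed when epitopes are covered. That matters for LAM purified from cultures, where succinate and other esters probably hide many arabinan ends. With that material I would use mild alkali first and expect this pair to saturate at roughly an eighth to a tenth of the concentration.

My antigen, though, is synthetic and unsubstituted. Its termini have no esters to remove, so base has nothing to uncover. Treatment would only add handling losses and risk damaging the carrier protein.

I will use the conjugate as supplied and fit a four-parameter logistic curve to the triplicates. The dose giving 95% of the response span is EC50 × 19^(1/h), where h is the Hill slope. I will round up to a convenient dilution and confirm it on a fresh plate. The handout will give that dose as conjugate concentration, since it does not establish sensitivity for native LAM.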